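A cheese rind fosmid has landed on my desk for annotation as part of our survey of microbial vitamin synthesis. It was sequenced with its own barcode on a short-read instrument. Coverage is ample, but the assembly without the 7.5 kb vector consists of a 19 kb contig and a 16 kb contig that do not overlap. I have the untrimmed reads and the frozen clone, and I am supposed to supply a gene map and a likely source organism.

I should resolve the complete circle with long reads, keeping the vector in, before giving these contigs one map or one source. They could be separate inserts alternating with two backbones, which short-read assembly collapses and trimming erases. Simply scaffolding them could unite different rind organisms. Even with a second backbone, the molecule would be a packageable 50 kb, so the plausible insert total settles nothing.

While the clone is being restreaked, I can count contig ends that adjoin vector in the untrimmed reads, expecting two for one insert and four for two inserts or mixed clones. I can also divide median vector depth by median insert depth, expecting about one or two according to backbone number. Neither shortcut is validated, and coverage bias can distort the ratio.

My decision will rest on long reads bridging every backbone from unique sequence to unique sequence. I will confirm it with a digest cutting once per backbone and nowhere else, which should yield one fragment or two, totaling the assembled length. A direct join earns one annotation. Intervening vector means two annotations and two taxonomic assignments, with edge genes flagged as possibly incomplete.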